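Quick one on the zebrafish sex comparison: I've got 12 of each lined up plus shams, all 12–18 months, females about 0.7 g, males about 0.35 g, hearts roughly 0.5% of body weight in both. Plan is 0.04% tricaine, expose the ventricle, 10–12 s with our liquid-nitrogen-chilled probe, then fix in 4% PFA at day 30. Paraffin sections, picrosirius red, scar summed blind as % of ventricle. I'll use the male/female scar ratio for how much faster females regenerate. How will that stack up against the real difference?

Let's put the hearts on the board first. At 0.5% of body weight, we have about 3.5 mg in females and 1.75 mg in males. We then apply the same probe for the same time. The amount of tissue frozen depends largely on tip size, temperature and contact time, so it won't shrink in proportion to the heart. Males will probably start with a larger fraction of the ventricle dead.

How much larger? If we kill the same volume in both, the male fraction is double. If the lesion scales only with the surface covered, we get roughly 1.6-fold. Poorer contact on a small heart could reduce that, while its lower thermal mass could let it freeze deeper. Either way, the bias is as large as a plausible sex effect.

Suppose we injure 15% of the female ventricle and 30% of the male one, and both clear two thirds of the lesion by day 30. We measure scars of 5% and 10% and conclude that females regenerate twice as fast, although proportional recovery was identical. Larger wounds may also resolve more slowly, widening the gap. Shams can't correct this because they have no freeze lesion. Deaths among the worst-injured males could pull the ratio back, but it would take heavy losses to cancel it.

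So we should expect your ratio to overstate any female advantage, by roughly 1.5- to 2-fold, and it could show one where none exists. We need an extra group of each sex fixed at 1–3 days, measuring the injured area by loss of myocardial staining, since little collagen has formed by then. We can then compare day-30 scar relative to each sex's starting lesion. Ideally we also scale the probe to match injury fractions, and add an intermediate time point if we want a rate.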